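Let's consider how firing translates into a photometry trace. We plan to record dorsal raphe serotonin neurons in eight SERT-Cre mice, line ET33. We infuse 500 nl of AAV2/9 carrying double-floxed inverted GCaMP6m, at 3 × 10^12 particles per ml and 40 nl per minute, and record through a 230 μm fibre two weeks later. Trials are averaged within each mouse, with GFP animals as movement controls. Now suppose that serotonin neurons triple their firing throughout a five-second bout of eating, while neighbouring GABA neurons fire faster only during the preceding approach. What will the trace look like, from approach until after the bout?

The fibre pools light from every cell that contains the indicator, so we first ask whether GABA neurons could contribute. For that, they would need Cre activity or substantial expression from the inverted construct. In the adult dorsal raphe, SERT-Cre is highly selective for serotonin neurons, and because we deliver the virus to adults, any transient Cre expression during development is irrelevant. Leak from a double-floxed vector at this moderate titre is slight. A few dim stray cells would add very little beside the many bright serotonin neurons, so we can treat the signal as serotonergic.

Next we allow for kinetics. Calcium accumulation and GCaMP6m smooth the spikes over roughly a second, and background fluorescence means that tripled firing will not triple the measured light.

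We therefore expect a trace that stays near baseline during approach, begins rising within a few hundred milliseconds of eating onset, remains elevated throughout the five-second bout, and returns to baseline over a few seconds afterwards, while the GFP traces stay essentially flat.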